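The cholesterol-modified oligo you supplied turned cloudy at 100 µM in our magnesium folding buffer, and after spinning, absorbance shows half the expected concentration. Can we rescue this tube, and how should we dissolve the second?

The tube can probably be rescued, provided you kept the pellet. Cholesterol-modified oligos self-associate, and magnesium promotes their precipitation at high concentration, so the missing half has most likely spun down or stuck to the wall.

To recover it:

1. Move the supernatant to a low-binding tube and keep it. If it stays clear, it should be usable at its measured concentration.
2. Add nuclease-free water or TE at pH 8 to the original tube, using about half the starting volume.
3. Warm at 50 to 60°C for 5 to 10 minutes, vortexing and rinsing the walls. If cloudiness remains, add EDTA in slight excess over the residual magnesium. A few millimolar is usually enough for a drained pellet.
4. Spin again and measure A260 in both fractions to see whether the amounts add up. A raised baseline at 320 to 340 nm means aggregates are still scattering light and inflating the reading.

For the second tube:

1. Spin it before opening, then dissolve to 50 to 100 µM in water or low-EDTA TE, with no magnesium.
2. Warm and vortex as above, check that it is clear, and measure the concentration.
3. Store aliquots at -20°C in low-binding tubes, and warm each briefly before use.

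Add the oligo last to the folding mixture, with prompt mixing, so that it meets magnesium at a few micromolar or less. Allow for any EDTA carried over from the rescued stock. If the structures themselves aggregate, fold and purify them first, then hybridise the cholesterol strand at room temperature, if your design has accessible handles.

If the second tube stays cloudy in warm water or also reads well below the stated yield, request a replacement, quoting the lot number and your absorbance readings.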